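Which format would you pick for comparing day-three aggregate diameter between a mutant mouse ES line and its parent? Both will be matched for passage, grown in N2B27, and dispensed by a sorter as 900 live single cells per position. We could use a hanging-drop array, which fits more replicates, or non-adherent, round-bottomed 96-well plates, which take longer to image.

Best answer: Most people would ask about unequal seeding, but sorting a fixed number of live cells deals with that.

What the sorter can't fix is how many objects those cells become. Size reports growth only when each object starts with a known share of the input, and a format's record of delivering that in one medium is no promise for another.

If your cells split into separate clusters, each diameter will understate the growth at that position. Should the mutant form more clusters than its parent, you could report a growth defect that doesn't exist, and extra replicates would only make it more convincing.

Mouse ES cells in N2B27 drops, at about 800–1,000 per drop, typically form several aggregates of unequal size. The familiar single aggregate belongs to drops with serum and LIF. The evidence is sparse and the reason unknown, but in round-bottomed wells N2B27 does give one.

Choose the 96-well plates. Since the mutation could itself affect aggregation, confirm at 48 hours that both lines have one aggregate per well, then measure each in its own well on day three.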